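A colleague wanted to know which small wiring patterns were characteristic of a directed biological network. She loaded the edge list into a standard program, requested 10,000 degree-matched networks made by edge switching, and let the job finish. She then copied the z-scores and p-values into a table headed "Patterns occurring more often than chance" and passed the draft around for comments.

All 10,000 networks came from one run. With edge switching, each is normally a modified copy of the one before, and the sequence may spend long stretches among close relatives. The spread then tends to be too narrow, and the mean may be off in either direction. Another seed could move the p-values by many orders of magnitude. I would ask for these revisions.

1. Settle what the table is meant to test. Its heading implies counts, but many programs use concentration, the count divided by all connected subgraphs of equal size. Since switching changes the divisor, the verdicts can differ or even reverse. Fix the choice before rerunning, obtain both, and word any concentration result as a larger share of subgraphs.

2. Most importantly, produce at least four chains from separate seeds and retain the counts for every network. Set their histograms, means, standard deviations and conclusions side by side. Estimate each effective sample size as N/(1 + 2Σρ), for N networks with autocorrelations ρ summed over lags, remembering that a stuck chain can look healthy alone. If the chains differ, switch more before sampling and between samples. Randomly pairing edge stubs and discarding every invalid network avoids the dependence, but is usually too slow. Continued disagreement leaves significance unresolved.

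3. Replace any p-values converted from z-scores, because the counts may be skewed or have several peaks. Use (b + 1)/(N + 1), with b the number of networks equaling or exceeding the observation. Claim nothing below roughly one over the effective sample size.

4. Apply Bonferroni across every pattern examined, and correlate their counts across the random networks. Tightly linked rows may describe one feature.

5. Give the statistic, sampler settings, fold enrichment, empirical p-value and range over chains.

How often these failures occur is unknown, so her conclusions may hold, although even agreeing chains would not prove uniform sampling. For now, the heading should read "Candidate motifs."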